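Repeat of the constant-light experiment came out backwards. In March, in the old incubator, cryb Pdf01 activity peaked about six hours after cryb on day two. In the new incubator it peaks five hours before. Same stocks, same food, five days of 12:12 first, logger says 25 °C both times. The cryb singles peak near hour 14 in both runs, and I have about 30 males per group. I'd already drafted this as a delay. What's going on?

My best bet is that the new incubator is brighter. Flies without CRY still see light, and when PDF is also missing, brightness can turn an apparent delay into an advance while cryb barely moves. Hold the delay claim and check these:

1. Compare lamp type and intensity at the tubes.
2. Lamps may create a temperature cycle that these flies follow. Log beside the tubes, and improve airflow if it swings a degree or more.
3. You may have scored different bouts, since hours 20 and 9 are nearly half a cycle apart. Follow each peak daily from LD onward.

In the existing actograms, a difference on the last LD day implicates entrainment, while gradual separation suggests period. To test brightness, entrain siblings of both genotypes identically, record a week of constant light at roughly 30, 300 and 1,000 lux, and compare day-two peaks. If the sign changes, report phase by intensity.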